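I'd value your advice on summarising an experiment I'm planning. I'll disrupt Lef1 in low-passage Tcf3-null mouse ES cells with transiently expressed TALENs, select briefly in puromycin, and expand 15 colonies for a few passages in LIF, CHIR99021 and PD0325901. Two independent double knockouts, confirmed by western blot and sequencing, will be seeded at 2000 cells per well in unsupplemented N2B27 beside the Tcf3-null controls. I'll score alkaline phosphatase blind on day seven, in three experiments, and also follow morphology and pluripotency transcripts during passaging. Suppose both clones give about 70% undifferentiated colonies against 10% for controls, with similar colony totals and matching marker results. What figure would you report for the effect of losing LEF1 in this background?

It helps to follow one of these cells through the procedure. It sees TALENs and puromycin briefly, then spends a few passages in LIF and both inhibitors, which keep it naive whether or not it has LEF1. Could it become transformed along the way and self-renew for an unrelated reason? Cloning can fix an abnormal karyotype or an off-target edit, but that supportive medium gives little specific advantage to factor independence. To explain your result, two independent clones from low-passage cells would each need an accident that produced the same large effect. An inherited variant from the parent is possible, but picking it twice is unlikely when most parental colonies differentiate. Re-expressing LEF1 would be a useful confirmation, though I wouldn't discount the figure for this.

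At seeding, the cell loses its external support. Residual inhibitors are diluted and LIF signalling fades within hours, after which it normally leaves the naive state over the next few days. Alkaline phosphatase can linger, so might you be scoring a memory of the old medium? Seven days allows several divisions and ample time to differentiate, and your controls, coming from the same medium, fall to 10%. The matching markers support a real difference in cell state, while the similar colony totals argue against selective loss of differentiated colonies inflating the percentage.

I would report that losing LEF1 in the Tcf3-null background raises the share of undifferentiated colonies from about 10% to about 70%, an increase of about 60 percentage points, or sevenfold, at day seven in unsupplemented N2B27. Lead with the two percentages and their difference, since the ratio is sensitive to the small control value. Show each clone separately with its spread across the three experiments, and let the passaging results support any claim about longer-term self-renewal.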